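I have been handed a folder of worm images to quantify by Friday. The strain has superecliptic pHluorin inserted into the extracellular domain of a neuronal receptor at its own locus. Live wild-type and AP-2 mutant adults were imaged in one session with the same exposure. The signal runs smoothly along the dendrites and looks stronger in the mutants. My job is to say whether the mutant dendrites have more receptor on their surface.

A rushed answer could confuse stored label with surface receptor if these worms continuously secreted a GFP nanobody. That label can accumulate in endosomes, so blocking uptake can dim the cell. But my fluorophore is pHluorin on the receptor itself, which goes essentially dark in acidic compartments. This readout is surface-selective, so I can take the usual route. I will trace matching dendritic segments, subtract nearby background, calculate intensity per micron and compare genotypes with one value per worm. If the increase holds, I will report more surface receptor.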